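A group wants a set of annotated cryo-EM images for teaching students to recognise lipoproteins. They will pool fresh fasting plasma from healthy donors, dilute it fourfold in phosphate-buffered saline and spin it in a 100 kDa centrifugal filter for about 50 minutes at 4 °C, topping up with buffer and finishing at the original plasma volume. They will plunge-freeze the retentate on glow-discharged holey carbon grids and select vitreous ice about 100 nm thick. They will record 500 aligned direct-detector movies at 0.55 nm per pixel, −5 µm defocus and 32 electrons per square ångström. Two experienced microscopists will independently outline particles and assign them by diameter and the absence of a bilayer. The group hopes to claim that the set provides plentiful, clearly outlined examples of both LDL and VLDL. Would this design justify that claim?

Fasting plasma contains LDL at roughly micromolar concentration and VLDL at some tens of nanomolar. In ice 100 nm thick, that corresponds to dozens of LDL particles and a few VLDL particles per square micrometre. Even allowing for losses on the filter and carbon, 500 movies should contain plenty of both. Fasting also minimises confusion with chylomicrons, and the bilayer criterion should exclude most vesicles.

The imaging settings suit particles of this size. An LDL particle about 22 nm across spans forty pixels, and the strong defocus favours overall shape at a reasonable dose. Cooling can order its cholesteryl ester core and flatten the particle, but experienced microscopists should recognise those forms.

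What will surround the particles, though? Plasma carries about 70 mg/mL of protein. A 100 kDa membrane retains immunoglobulins and fibrinogen, and usually much of the albumin too, because a nominal cutoff is not a sharp boundary and protein accumulates against the membrane during spinning. Topping up with buffer exchanges small solutes efficiently but removes these proteins poorly. Finishing at the original volume then undoes the dilution, probably leaving tens of milligrams of protein per millilitre.

At that concentration, each square micrometre of ice holds tens of thousands of protein molecules, enough to cover much of the projected image. Lipid-rich particles already differ little from ice in scattering, and their edges would be seen through this granular layer. Larger VLDL displaces much of the protein along the beam and may remain recognisable, whereas LDL occupies only a fifth of the ice thickness. More movies would supply more equally obscured examples, and agreement between annotators could simply reflect their choosing the largest, easiest particles.

The design is therefore unlikely to justify the claim for both classes, although the severity of the obscuring is uncertain. The group should replace the filtration with density flotation at 1.063 g/mL followed by dialysis, which recovers both classes while removing most soluble protein, and inspect one grid for clear LDL edges before recording the full set.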